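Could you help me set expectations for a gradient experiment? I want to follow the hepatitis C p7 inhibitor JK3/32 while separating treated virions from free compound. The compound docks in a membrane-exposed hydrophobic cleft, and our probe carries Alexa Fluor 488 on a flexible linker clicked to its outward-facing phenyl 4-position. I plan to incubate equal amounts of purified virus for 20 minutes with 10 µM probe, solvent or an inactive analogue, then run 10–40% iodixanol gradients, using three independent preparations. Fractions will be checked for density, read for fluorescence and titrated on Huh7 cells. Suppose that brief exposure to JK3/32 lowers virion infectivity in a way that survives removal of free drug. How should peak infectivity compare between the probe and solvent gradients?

The titration responds to particles that can still infect, so a lower peak requires the probe to retain the parent compound's activity. Alexa Fluor 488 is bulky and charged, and it could obstruct binding or reduce partitioning into the envelope. However, it is attached at an outward-facing position through a flexible linker, and the cleft is exposed rather than buried in the pore. That arrangement should let the inhibitor dock while the dye stays near the water. Some loss of potency is plausible, but abolishing the effect would require the effective concentration to rise well beyond 10 µM, which is the less likely outcome for this design.

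Free probe could also lower the titre by acting in the Huh7 wells. A dissolved molecule of this size barely sediments and diffuses only millimetres during a typical spin, so it should stay near the loading zone. After further dilution for titration, too little should accompany the banded virus to imitate a lasting effect on virions.

Fluorescence responds to dye whether or not it is bound to p7. A 10 µM solution holds about 6 × 10^15 molecules per millilitre, whereas even a generous 10^10 particles per millilitre with tens of sites each would bind roughly 0.01% or less. The profile could therefore look the same with or without specific binding. A dark virus band would not exclude inhibition, and a faintly fluorescent one could simply reflect association with lipid.

Peak infectivity should be lower in the probe gradient than in the solvent gradient, at about the same density, while the inactive analogue should resemble solvent. Most fluorescence should remain at the top. The size of the reduction cannot be derived from the information given, and an untagged JK3/32 gradient would show how much potency the label costs. An inactive probe would instead give a peak matching solvent while the untagged compound lowered it.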